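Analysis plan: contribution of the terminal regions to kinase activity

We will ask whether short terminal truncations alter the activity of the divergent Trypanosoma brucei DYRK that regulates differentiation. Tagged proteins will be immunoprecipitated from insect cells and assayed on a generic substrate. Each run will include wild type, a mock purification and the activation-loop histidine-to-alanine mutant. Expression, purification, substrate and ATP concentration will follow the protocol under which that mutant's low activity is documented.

Negative controls are commonly accepted on the strength of their mutation or cellular phenotype, which fails when the protein is still active. This kinase's β3 lysine-to-alanine mutant, for example, retains about half of normal activity in vitro while producing a knockout-like response in parasites. Our control, however, is the histidine mutant, which has under a tenth of wild-type activity in the very assay we will use. Its suitability already rests on measurement, and the ordinary analysis applies.

1. We will prepare all constructs and the mock in parallel, using three independent rounds of expression. Each round will count as one replicate.
2. We will quantify the tagged proteins on unsaturated blots and adjust the inputs to equal enzyme amounts. Bead volume will be held constant.
3. We will run duplicate reactions at the protocol's ATP concentration and stop them within the linear range. Any truncation that exceeds this range will be assayed again for a shorter time, together with its references.
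4. We will average the duplicates and calculate relative activity as (construct − mock)/(wild type − mock), using values from the same round.
5. We will plot every replicate and report each construct's mean with a confidence interval. The histidine mutant will appear on the same plot as the low-activity reference.
6. We will compare the mock-subtracted signal of each truncation with that of wild type, treating round as a blocking factor and adjusting for multiple comparisons. Truncations that fall in the range of the histidine mutant will be described as having low activity on this substrate.
7. We will report separately any truncation that expresses too poorly to be matched, without assigning it an activity.

No additional control mutants are needed. We will retain the histidine-to-alanine mutant and proceed directly to the truncation series.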